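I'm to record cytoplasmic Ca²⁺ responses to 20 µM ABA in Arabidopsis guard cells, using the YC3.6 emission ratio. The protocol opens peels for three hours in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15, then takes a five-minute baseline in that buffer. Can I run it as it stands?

Uneven sensor expression is the obvious objection, but taking a ratio largely cancels it.

I pause longer over normalizing to something presumed passive, because a reference that behaves like the signal will shrink it. In worm embryos, dextran used as an inert tracer collects at the division spindle, nobody knows why, and can hide a protein's enrichment there.

For that to trouble me, the buffer would have to disturb what my sensor reports. With nuclear NLS-R-GECO1 it does: 20 µM CaCl₂ sets off fluctuations despite the 50 mM KCl, so one opens stomata in full buffer and drops the CaCl₂ for the baseline. But I'm using YC3.6 in the cytoplasm, where full opening buffer serves as a workable baseline. Whether the sensor or the compartment explains the difference is unsettled, but I'm changing neither. I'll keep the full buffer and follow the protocol.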